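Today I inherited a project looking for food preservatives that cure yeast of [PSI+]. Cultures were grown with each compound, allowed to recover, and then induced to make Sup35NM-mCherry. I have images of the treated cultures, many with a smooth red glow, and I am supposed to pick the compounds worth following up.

My definition of a hit is the absence of foci, so I need a reporter that shows foci when curing fails. Sup35NM-mCherry usually looks smooth even in cells that keep [PSI+], likely because cleavage frees fluorescent fragments that stay dissolved. An inert preservative could pass as a cure.

I'll hold off on ranking and retest the recovered cultures with Sup35NM-TagRFP-T, which suits our red filters. The untreated [PSI+] parent and a [psi-][pin-] strain get the same plasmid and induction. Unless the parent shows clear foci, no smooth culture counts as cured.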